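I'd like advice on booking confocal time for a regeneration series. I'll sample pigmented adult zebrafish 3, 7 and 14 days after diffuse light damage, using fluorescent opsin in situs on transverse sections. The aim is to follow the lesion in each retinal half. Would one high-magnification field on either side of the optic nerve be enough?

Book enough time to tile whole sections. The nerve is ventral of centre, and on day three, counts beside it detect rod loss only dorsally, despite a central lesion lying largely in the ventral half. Later stages may look different, so give them all the same geometric reference.

Trace each stitched arc end to end and split its length equally. Delimit every subtype's lesion separately, taking a rhodopsin signal drop of 50% or more for rods. Plot the lesion length on each side, as a percentage of the half arc, at all three times.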